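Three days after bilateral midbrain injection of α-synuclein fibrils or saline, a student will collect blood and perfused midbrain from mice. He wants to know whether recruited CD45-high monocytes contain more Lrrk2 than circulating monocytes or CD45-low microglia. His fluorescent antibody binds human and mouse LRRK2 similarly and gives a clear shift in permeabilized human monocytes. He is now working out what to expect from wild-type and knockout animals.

Write a population's median fluorescence as approximately F = B + kN, where B is background, N is Lrrk2 per cell, and k is fluorescence per molecule. Knockouts have N = 0, so subtracting their median leaves kN. This is resolvable only when it exceeds the variation in B.

Call the human signal S. Similar binding keeps k about constant, but mouse macrophages have roughly one-fifth the human N. The expected wild-type signal is therefore near S/5, while background does not shrink with it. The two genotypes may overlap, and a new clone cannot increase N.

The remedy is to raise N. BAC transgenics carrying unmutated mouse Lrrk2 with its own promoter (JAX 012466) restore approximately human abundance. He should order them alongside knockouts, process both together, and calculate for each population and tissue:

Specific signal = transgenic median − knockout median.

He can then compare infiltrates with microglia and with the same animal's blood.

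The factor of five rests on limited culture data, so a few nontransgenic littermates should check the prediction. The resulting values describe overexpression, and native levels call for immunoblotting sorted cells.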